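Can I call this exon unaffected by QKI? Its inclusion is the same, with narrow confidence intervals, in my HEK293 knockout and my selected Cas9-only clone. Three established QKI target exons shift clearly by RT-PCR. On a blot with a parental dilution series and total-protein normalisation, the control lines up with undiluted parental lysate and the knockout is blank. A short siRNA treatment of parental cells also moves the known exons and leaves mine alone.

Yes, you can. A null like this becomes misleading when the selected control makes far less protein than the parental line, because the comparison may then expose only the most sensitive targets. Your blot puts the control at the parental level, so you have tested the full drop from normal to none. The known exons respond, and acute depletion agrees. Report the difference in inclusion with its confidence interval as usual, and conclude that QKI has little influence on this exon in these cells under your conditions.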